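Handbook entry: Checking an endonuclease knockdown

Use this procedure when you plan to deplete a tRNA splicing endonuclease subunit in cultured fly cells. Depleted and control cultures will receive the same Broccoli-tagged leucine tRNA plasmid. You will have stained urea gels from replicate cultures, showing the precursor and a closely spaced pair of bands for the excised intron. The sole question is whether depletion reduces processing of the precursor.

Answer this from band intensities. Junction sequencing becomes necessary when someone wants to read a slower circle as a moved cut, or a pair of bands as two splice sites. With this reporter, a helix mutation can slow the circle without altering its junction, and even wild type gives a doublet of unknown cause. Here the construct is the same in every lane, and the question concerns only how much gets processed. Both bands count as excised intron, whatever separates them.

1. Harvest depleted and control cultures together, and confirm the depletion. This ties any difference to the treatment and keeps expression times comparable.

2. Load equal amounts of total RNA on the same gel, so that the samples share running and staining conditions.

3. Wash out the urea, stain for the aptamer and image below saturation. The tag must refold to fluoresce, and saturated bands conceal differences.

4. Stain for total RNA and check a loading reference that does not require tRNA splicing, such as 5S rRNA. An underloaded lane could otherwise look like a loss of product.

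5. Subtract background, then measure the precursor and the sum of the two intron bands. Summing them avoids any assumption about how they differ.

6. Divide the summed intron signal by the precursor signal in each lane, and compare across replicates. This ratio helps allow for differences in transfection. Inspect the separate signals too, since a fall in both precursor and product could simply reflect lower expression.

If the intron bands weaken while precursor accumulates, report that the knockdown reduces processing. Go ahead with the gel measurement, with no junction sequencing.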